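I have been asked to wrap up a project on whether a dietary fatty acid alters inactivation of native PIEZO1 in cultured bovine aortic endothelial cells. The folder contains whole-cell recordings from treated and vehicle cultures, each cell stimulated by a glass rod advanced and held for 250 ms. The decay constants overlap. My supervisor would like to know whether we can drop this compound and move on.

I cannot drop it yet. The rod holds its position, but the cell relaxes, and force can fall by more than half within a hold this long. Channels probably deactivate as a result, so the current could fall normally even if treatment had greatly weakened inactivation. More poking would repeat the bias. This negative needs pressure clamp as its main test.

1. I will record cell-attached patches from both groups at −60 mV, using a high-potassium bath to zero the resting potential.
2. I will give 500 ms suction steps in 5 mmHg increments to about −80 mmHg. Each will follow one second at +5 mmHg, and I will allow ten seconds for recovery.
3. To detect sensitivity shifts, I will fit normalised peaks to I/Imax = 1/(1 + exp((P50 − P)/k)), where P is suction magnitude, P50 is the midpoint and k is the slope factor.
4. At three near-saturating pressures from those curves, probably −50 to −60 mmHg, I will average peak divided by end-of-step current and compare groups statistically. A fall from around 5 towards 2 would suggest impairment, though native channels may have a different baseline.
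5. Because patches also adapt, I will give a −60 mmHg pulse, allow recovery, and repeat it immediately after 500 ms at −20 mmHg. Dividing the second peak by the first gives availability. Inactivated channels resist reopening, whereas deactivated ones respond.
6. I will deliver trains of six 250 ms pulses at −60 mmHg, with gaps from 50 to 1000 ms across trains. Stable peaks would mean little inactivation or very fast recovery.

I will call inactivation normal only if decay and availability both match vehicle. The deactivation explanation is inferred and labs report mixed results, so I will check both stimuli here with a known modifier. Poke and stretch may engage different pathways, so my conclusion will name the stimulus.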